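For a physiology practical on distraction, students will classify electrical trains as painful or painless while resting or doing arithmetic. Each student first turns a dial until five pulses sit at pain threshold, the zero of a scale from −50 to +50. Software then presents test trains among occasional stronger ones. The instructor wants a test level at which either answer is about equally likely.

An even split requires a median test rating of zero. The dial locates zero under the student's control, whereas imposed trains probably hurt more. When ratings cluster tightly, a small upward shift flips most answers. Redialling recreates that mismatch, and higher settings need not mean less pain.

Therefore, calibrate five pulses to −5 and test with three, expecting that even this may overshoot. Pilot the actual software sequence. If well over half hurt, try two pulses or −10 and recheck, since neither those corrections nor this application has been validated.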